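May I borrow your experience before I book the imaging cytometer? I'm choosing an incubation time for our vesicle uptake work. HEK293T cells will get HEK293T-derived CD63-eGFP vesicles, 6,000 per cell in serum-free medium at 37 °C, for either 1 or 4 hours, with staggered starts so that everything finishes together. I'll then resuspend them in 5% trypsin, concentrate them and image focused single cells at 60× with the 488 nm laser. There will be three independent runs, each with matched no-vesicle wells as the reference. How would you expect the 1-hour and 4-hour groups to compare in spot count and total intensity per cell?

The signal at harvest reflects vesicle delivery and internalization, minus losses to recycling, quenching and degradation. Small vesicles reach cells mainly by diffusion and are captured inefficiently, so a dose of 6,000 per cell is unlikely to be exhausted within an hour. Uptake should continue through the longer incubation.

One concern is that vesicles stuck to the surface could be counted as internalized, which no-vesicle wells would not reveal. To explain the time difference, however, surface material would have to keep accumulating and then survive harvesting in amounts rivaling the internal pool. Trypsin cleaves many of the proteins that hold vesicles there, and both groups receive the same treatment. Some residual rim signal is possible, but it is unlikely to dominate.

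Another concern is that eGFP dims in acidic endosomes and is eventually degraded. This would erase the difference only if loss were fast enough for the signal to reach steady state within about an hour. Delivery, entry and endosomal maturation all take time, and in the usual CD63 fusion the eGFP is initially sheltered inside the vesicle. Loss is therefore more likely to reduce the increase than to abolish it.

The 4-hour group should show more spots and higher total intensity per cell than the 1-hour group, which will lie closer to the no-vesicle background. The background-corrected increase need not be fourfold, and spot count may rise less than intensity because several vesicles can share one endosome. Of the two times, 4 hours is the better choice for a clear uptake signal.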